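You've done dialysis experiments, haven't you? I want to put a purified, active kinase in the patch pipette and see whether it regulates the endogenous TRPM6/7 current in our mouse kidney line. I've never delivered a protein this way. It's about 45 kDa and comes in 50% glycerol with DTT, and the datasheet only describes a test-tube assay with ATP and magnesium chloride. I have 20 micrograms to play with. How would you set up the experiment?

I haven't done bench work myself, but I'd start with 100 nM kinase (4.5 µg/ml), so your supply makes about 4 ml. Add it to filtered internal in fresh 50 µl portions on ice, keeping glycerol below 0.5%.

Include 1 to 2 mM MgATP and about 0.5 mM calculated free magnesium, since the kinase needs both, but assay-level magnesium would suppress your current. MgATP also inhibits native current, even with TRPM6 present. Sensitivity may vary between lines, so first compare amplitudes with and without MgATP, and confirm kinase activity in this internal.

Use 2 to 3 MΩ pipettes, filling the tip with protein-free solution to help sealing. Keep access below 10 MΩ and ramp for 15 to 20 minutes, as proteins enter slowly.

Interleave active kinase with heat-inactivated or kinase-dead controls, matching glycerol and DTT, and finish with NS8593. If nothing changes, check delivery with fluorescent dextran, then try 300 nM.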